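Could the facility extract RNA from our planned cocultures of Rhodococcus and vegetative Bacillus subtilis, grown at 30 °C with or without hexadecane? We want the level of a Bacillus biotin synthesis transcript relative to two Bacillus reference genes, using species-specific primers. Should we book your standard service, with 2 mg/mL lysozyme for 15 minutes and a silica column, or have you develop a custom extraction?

You would be applying one treatment strength to two unequal targets. Whenever that strength suits the easier one, the other can drop out of view, much as a stain validated on brightly labelled tumour cells misses most dim ones. Here Bacillus will open while much of the Rhodococcus probably stays shut. If you were comparing the two species' activity, Rhodococcus would look falsely idle. Getting its RNA reliably takes an hour at 37 °C in 40 mg/mL lysozyme, without detergent, before the column.

Your ratio, though, has Bacillus transcripts both above and below the line, and your primers ignore the partner. Whether we open all of the Rhodococcus or none of it, that ratio is the same. Please book the standard service, and we'll run it unchanged.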